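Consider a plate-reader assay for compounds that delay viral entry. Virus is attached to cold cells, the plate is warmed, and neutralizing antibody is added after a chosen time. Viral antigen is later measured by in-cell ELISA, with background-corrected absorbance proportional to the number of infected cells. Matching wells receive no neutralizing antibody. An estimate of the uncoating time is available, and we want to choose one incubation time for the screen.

Let N bound infectious particles each contribute signal k, and let F(t) be the fraction surviving antibody added at time t. The two signals are kNF(t) and kN, so their ratio is F(t).

Survival depends on what that antibody can still block, so uncoating sets no upper bound on its half-time. Astrovirus can need roughly two hours with serum, despite half-uncoating in about 45 minutes.

Therefore, measure F with your own virus, cells and antibody procedure from five minutes to several hours. Verify F(0) ≈ 0, bracket F = 0.5, and screen at the interpolated crossing.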